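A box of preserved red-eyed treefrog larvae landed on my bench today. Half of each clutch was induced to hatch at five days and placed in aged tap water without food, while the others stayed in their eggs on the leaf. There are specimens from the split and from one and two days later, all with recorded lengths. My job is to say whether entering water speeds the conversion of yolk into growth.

Lengths alone cannot answer this, because the hatchlings could have grazed on biofilm or debris. Two days can be enough to fill a gut. I will examine both groups from below, opening opaque bellies, and score yolk, foreign material and feces separately, with the unhatched siblings as my reference. Only samples preceding ingestion will support claims about yolk. If a size advantage emerges later, I will name both yolk use and incidental feeding as possible causes. How much growth such feeding supports is unmeasured, so a full gut will not prove it responsible.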